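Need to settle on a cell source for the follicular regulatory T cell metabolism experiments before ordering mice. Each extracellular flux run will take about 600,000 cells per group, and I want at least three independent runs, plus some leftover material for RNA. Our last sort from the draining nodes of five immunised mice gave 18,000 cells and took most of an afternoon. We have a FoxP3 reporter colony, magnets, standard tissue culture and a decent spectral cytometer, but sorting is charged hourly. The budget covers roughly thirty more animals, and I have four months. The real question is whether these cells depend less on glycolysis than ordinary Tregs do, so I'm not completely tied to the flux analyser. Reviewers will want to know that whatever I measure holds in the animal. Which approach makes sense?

Use cells straight from immunised mice and measure metabolism by flow with SCENITH, which needs no sorting. At 3,600 cells per mouse, three flux runs would take about 500 animals.

SCENITH uses puromycin incorporation as a proxy for energy supply. Split fresh draining node cells between vehicle, 2-deoxyglucose (100 mM), oligomycin (1 µM) and both. After about 15 minutes at 37°C, add puromycin (10 µg/ml) for 30 minutes, then stain. Compare CXCR5-high PD-1-high Tfr cells with Tregs in the same tube, including CD44-high Tregs so activation doesn't explain the difference. Stain FoxP3 with an antibody, since permeabilisation can destroy reporter fluorescence.

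I'd use four mice for a pilot, eighteen for three independent experiments, and eight for RNA and repeats. Harvest around days 7 to 10, and pool pairs if you get fewer than a few hundred Tfr events per condition. For RNA, enrich CD4 cells magnetically to shorten the sort, then collect 1,000 to 2,000 cells per replicate directly into lysis buffer for low-input sequencing.

This gives reviewers cells that differentiated in the animal, although the measurement is ex vivo, so process quickly and support it with GLUT1 and hexokinase 2 staining. Cultured Tfr-like cells are worthwhile only if you need flux data as backup, because their metabolism partly reflects the medium and stimulation. For that, activate naive reporter CD4 cells on coated anti-CD3 and anti-CD28 with only TGF-β, anti-IFN-γ and anti-IL-4 from the start, and sort CXCR5+FoxP3+ cells on day 3.5. TGF-β induces both markers, so a couple of mice could supply a run, but pilot the yield and check the cells against fresh Tfr cells by SCENITH.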